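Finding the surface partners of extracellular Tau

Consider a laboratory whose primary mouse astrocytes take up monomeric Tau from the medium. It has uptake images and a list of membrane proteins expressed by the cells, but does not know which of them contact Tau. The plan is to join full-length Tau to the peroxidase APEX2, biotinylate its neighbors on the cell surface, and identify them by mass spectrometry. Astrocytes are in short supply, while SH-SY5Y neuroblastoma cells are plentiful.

The decisive choice is made during cloning: attach the enzyme to Tau's C-terminus. A designer who considers only the basic repeats, which bind heparan sulfate, will favor the distant N-terminus. However, a 27 kDa enzyme in that position can eliminate surface binding with the repeats fully intact, probably by obstructing a second binding region near the N-terminus. The search then comes up empty even when receptors are present. Neither a flexible linker nor a larger dose is a dependable remedy.

Establish that the probe binds before committing any astrocytes.

1. Prepare the C-terminal fusion, the N-terminal fusion and unfused APEX2.
2. Apply each to SH-SY5Y cells in the same molar series, such as 50, 100, 200 and 400 nM, in serum-free medium.
3. Hold the cells at 4 °C for 30 minutes to suppress endocytosis, and wash with cold buffer.
4. Immunoblot the retained protein beside the inputs, using an antibody that recognizes all three proteins. If peroxidase activity is the readout, correct for each preparation's specific activity.
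5. Subtract the unfused APEX2 signal from each fusion signal at the same concentration. Select the fusion for which this difference grows with dose. A single flat series points to the tag, whereas two call for a test of untagged Tau.
6. Label astrocytes using the selected fusion, biotin-phenol and peroxide, and identify proteins enriched over unfused APEX2.
7. Verify candidates through co-immunoprecipitation with Tau lacking the enzyme, binding to purified ectodomains, and knockdown followed by an uptake assay.

Heparan sulfate dependence needs its own test, because heparin sensitivity in a cell line may not carry over to primary astrocytes.

The preference for the C-terminus rests on one tag, one cell line and full-length monomeric Tau, and its mechanism is inferred. Repeat the comparison for small tags, new linkers or fibrils. For another ligand, review the binding roles of both ends, since the preference may be reversed.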